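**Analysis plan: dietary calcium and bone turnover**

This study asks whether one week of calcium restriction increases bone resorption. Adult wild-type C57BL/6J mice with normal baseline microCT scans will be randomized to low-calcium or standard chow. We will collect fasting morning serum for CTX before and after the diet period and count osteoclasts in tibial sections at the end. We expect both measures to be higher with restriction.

Serum CTX will be the primary resorption endpoint. It becomes unreliable when defective osteoclasts accumulate on an overgrown skeleton, a situation that requires testing the cells in culture. Our animals are wild type and begin with normal bones, so the standard interpretation applies.

We will regress log final CTX on diet group and log baseline CTX, treating the cage as a random effect. The diet effect will be reported as a fold change with its 95% confidence interval. An increase will be read as greater resorption, with osteoclast counts as a secondary outcome.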